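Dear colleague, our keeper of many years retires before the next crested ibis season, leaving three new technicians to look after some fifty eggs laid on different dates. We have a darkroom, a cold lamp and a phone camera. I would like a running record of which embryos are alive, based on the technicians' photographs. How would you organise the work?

Build the record around the outline of the air cell, viewed from the blunt end. In these photographs a well-defined outline strongly favors a live embryo, and the familiar search for vessels and blood rings leaves that evidence unused.

Since your eggs will differ in age, put the incubation day on every image. Definition arrives between Days 7 and 12, and only afterwards does a smeared outline weigh toward death or infertility. Vessels have their own season, roughly Days 13–20, before they regress.

Take a picture of each end daily, keeping each egg's session below 3 minutes, and end routine candling after Day 25. For Days 6–24, give the technicians reference photographs and ask for three entries: outline, vessels and sharp-end shadow. A uniformly dark, clearly bounded shadow counts toward life.

Newcomers err on around one call in five or six, so let them mark an egg only as "living" or "recheck". Candle the second group again on following days, and base removals on growth having stopped, shadows shifting and fluid passing into the tilted air cell.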